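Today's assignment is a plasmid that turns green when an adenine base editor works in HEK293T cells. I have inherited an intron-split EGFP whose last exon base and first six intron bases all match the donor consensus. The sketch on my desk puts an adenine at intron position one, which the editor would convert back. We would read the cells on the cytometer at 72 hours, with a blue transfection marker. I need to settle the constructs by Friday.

That sketch will probably glow without any editor. With good flanks and many plasmid copies, one donor substitution leaves a substantial fluorescent population. I need two hits to start dark, so I will keep the adenine and also change position two. Editing position one then leaves a single mismatch, which should be tolerated, and I need not restore the canonical donor. Because my intron may behave differently, I will clone several double mutants and their expected edited products, transfect them without editor beside the parent, and keep a pair that reads background before and strongly positive after.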